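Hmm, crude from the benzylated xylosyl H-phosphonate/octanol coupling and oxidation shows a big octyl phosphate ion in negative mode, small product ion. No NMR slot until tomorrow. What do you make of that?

My first suspicion is fragmentation in the source, so I wouldn't write off the reaction. Glycosyl phosphodiesters readily break at the anomeric bond to give exactly that ion, octyl phosphate at m/z 209, and crude ion intensities say little about amounts. The other serious possibility is real cleavage, since a benzylated xylosyl phosphate is quite acid sensitive, and pyridine, if you used it, may displace the activated phosphorus group from such a reactive sugar.

You can probably settle it today. Rerun a fresh dilution in acetonitrile with a little aqueous ammonium acetate, no formic acid, and a much lower cone voltage and source temperature. If the product grows relative to 209, the instrument is making at least some of it. LC-MS in neutral buffer is better still, because a fragment tracks the product peak exactly, whereas real octyl phosphate elutes earlier on reversed phase. In positive mode, check for the N-xylosyl pyridinium cation, 62 above the hemiacetal's molecular weight, though even a little gives a strong signal.

Also run a TLC against the xylose hemiacetal, using a plate pretreated with triethylamine. A strong hemiacetal spot supports real cleavage, while a main polar spot that is UV active and chars is encouraging, unless it is the pyridinium salt. Look for octyl H-phosphonate at m/z 193 in negative mode too. It largely survives aqueous iodine, so it would suggest that the sugar was lost before oxidation.

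Overnight, keep the quenched, worked-up crude in the freezer as its triethylammonium salt, with a trace of triethylamine. Tomorrow, avoid acidic chloroform and take proton and phosphorus spectra, looking for an anomeric proton still coupled to phosphorus.

If the cleavage is real but there is little pyridinium salt, repeat at 0 °C with about 2 equivalents of fresh pivaloyl chloride, added last, and oxidise after 5 to 10 minutes. Add about 5 equivalents of triethylamine at that point, followed immediately by 1.5 equivalents of iodine in 95:5 pyridine/water. If NMR shows substantial pyridinium salt, use hindered 2,6-lutidine in both stages instead. Couple with 4.5 equivalents of pivaloyl chloride at room temperature for about a day, following by phosphorus NMR, then oxidise in 50:1 lutidine/water for an hour at 0 °C.

Either way, wash with thiosulfate and triethylammonium bicarbonate, evaporate below 30 °C and keep 1% triethylamine in the column eluent. Should that still fail, try phosphoramidite coupling from the hemiacetal with cold tert-butyl hydroperoxide oxidation.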